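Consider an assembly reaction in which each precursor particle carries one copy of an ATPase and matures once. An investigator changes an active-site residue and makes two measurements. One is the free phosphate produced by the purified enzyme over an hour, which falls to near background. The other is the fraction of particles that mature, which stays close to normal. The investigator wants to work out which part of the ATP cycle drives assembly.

The two measurements count different things, since maturation needs at most one cycle while phosphate accumulates over many.

Let ATP cleavage have rate constant c and product release have rate constant r. At saturating ATP, steady turnover per enzyme is cr/(c + r). This approaches zero when either constant does, so a blank phosphate assay cannot identify the failed step.

The fraction of enzymes that have cleaved their first ATP by time t is 1 − exp(−ct), which does not contain r. A release-defective mutant can therefore mature every particle even if cleavage is essential. Rescue argues only against a need for repeated turnover.

It follows that c must be measured directly. Give the complex alpha-labelled ATP under single-turnover conditions, denature samples at intervals and determine ADP/(ADP + ATP), thereby including bound product.

Cleavage must also be prevented independently of the mutation. Treat stalled precursors carrying each enzyme with buffer, 1 mM ATP or 1 mM AMP-PNP for an hour, and compare mature/(mature + precursor). Analogue stimulation suggests binding suffices. Failure remains ambiguous because analogues are imperfect mimics.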